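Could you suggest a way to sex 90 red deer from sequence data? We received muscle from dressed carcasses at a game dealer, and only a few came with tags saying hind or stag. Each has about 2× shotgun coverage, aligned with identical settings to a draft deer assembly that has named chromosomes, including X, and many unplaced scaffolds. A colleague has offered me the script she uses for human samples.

Borrow her arithmetic, but choose your own thresholds. With an imperfect reference, X coverage can fall short of theory in both sexes. In sheep on Oar_v4.0, females lose about a quarter and so miss the human requirement of 0.80. Your hinds could do the same.

1. Divide each chromosome's mapped reads by its length, then divide the X figure by every autosomal figure. Average the ratios to obtain Rx. Its SE is their standard deviation over the square root of the number of autosomes.
2. Plot all the deer. If two modes are clear, locate them with k-means (k = 2). The higher is XX and should be about twice the lower.
3. Draw two separated thresholds inside the gap. Call a hind when Rx − 1.96 × SE clears the upper one, and a stag when Rx + 1.96 × SE falls beneath the lower one. Leave others open.

The sheep thresholds, 0.65 and 0.50, are not established for deer, so rely on your plot and check it against the tagged carcasses. If the modes land near 1.0 and 0.5, conventional thresholds will serve.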